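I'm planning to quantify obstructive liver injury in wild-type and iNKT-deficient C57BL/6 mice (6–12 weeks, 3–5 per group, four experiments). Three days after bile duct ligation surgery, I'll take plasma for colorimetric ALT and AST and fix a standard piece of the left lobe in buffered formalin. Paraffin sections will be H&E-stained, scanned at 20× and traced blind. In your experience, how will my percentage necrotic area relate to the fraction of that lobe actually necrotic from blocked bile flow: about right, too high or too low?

The geometry is on your side, because area fraction in a representative section estimates volume fraction. At three days, bile infarcts are pale, well-demarcated patches scattered through the parenchyma, and easy to trace at 20×. They're patchy enough that individual sections will vary, but tracing whole sections from a standard piece, blind, should give you mostly scatter with little bias. Processing shrinks dead and living tissue broadly alike, so that largely cancels in a percentage.

Could some of the necrosis come from the operation itself? To inflate your number, anaesthesia and handling would have to kill an appreciable area compared with obstruction, which typically takes out roughly several percent of the parenchyma or more by then. Laparotomy and gentle retraction don't do that. They can briefly raise transaminases, particularly AST from cut muscle, but that has largely settled by day three, and any handling injury is usually a tiny patch under the capsule. A sham liver should have essentially no necrosis at that point. Tying the hepatic artery or crushing a lobe would be different, but those are occasional surgical errors, and nothing in your plan makes them likely.

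So I'd expect your percentage necrotic area to be about right as an estimate of the fraction of that lobe killed by obstruction, in both genotypes.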